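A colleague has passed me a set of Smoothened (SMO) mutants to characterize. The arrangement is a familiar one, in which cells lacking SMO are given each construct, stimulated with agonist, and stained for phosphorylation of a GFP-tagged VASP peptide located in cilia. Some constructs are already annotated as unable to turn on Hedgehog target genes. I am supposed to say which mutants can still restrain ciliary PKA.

My first impulse is to mark the annotated ones as high phospho-VASP and move on. That could put them at the wrong end of the scale. W622A/R632A/R633A gives no Gli1 induction and nevertheless brings this reporter down. It might retain some inhibition, the reporter might overlook a partial defect, or another step toward transcription might be broken. Nobody has settled which.

My table therefore gets two columns, each with its own prediction and measurement. One holds Gli1 mRNA. The other holds ciliary phospho-VASP divided by GFP, after subtracting nearby background from both, under SAG plus a forskolin dose that gives a middling response.

To read that second column, I want null cells, wild-type rescue and A635S, with similar amounts of SMO in the cilia of the expressing lines. A635S was conceived to change the pseudosubstrate into something PKA can phosphorylate, and it should suppress less, although some suppression may remain.

The evidence is narrow and other groups' results are mixed, so I will run the triple mutant too and see whether the split appears here. Wherever I find a low ratio, I will claim only that the mutant suppresses this ciliary reporter.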